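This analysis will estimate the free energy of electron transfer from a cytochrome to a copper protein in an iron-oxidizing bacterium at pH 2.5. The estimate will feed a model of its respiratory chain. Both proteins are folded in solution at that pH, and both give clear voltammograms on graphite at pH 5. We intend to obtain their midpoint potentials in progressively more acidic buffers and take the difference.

We will calculate ΔG°′ = −nF(E_acceptor − E_donor), with n = 1, only at a pH where both films pass a recovery test. An error of about 60 mV changes the predicted equilibrium constant tenfold, so a midpoint from damaged protein could mislead the whole model.

Physiological acidity can irreversibly silence a protein on graphite despite its stability in solution. Distortion of the adsorbed molecule is the likely, though unproven, cause. One partner may be affected and the other spared, so each will be tested separately.

After securing the pH 5 data, we will approach pH 2.5 in half units, using fresh films throughout. Each film will return to pH 5, where its baseline-subtracted peak area will be divided by its starting area. Passing requires a distinct wave at the test pH and a ratio comparable to that from identical exchanges without acidification.

If either protein fails, we will report ΔG°′ at the lowest pH both pass and mark pH 2.5 as unmeasured. Neither residual waves nor partner-mediated peaks, whose positions reflect kinetics, will enter the equation.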